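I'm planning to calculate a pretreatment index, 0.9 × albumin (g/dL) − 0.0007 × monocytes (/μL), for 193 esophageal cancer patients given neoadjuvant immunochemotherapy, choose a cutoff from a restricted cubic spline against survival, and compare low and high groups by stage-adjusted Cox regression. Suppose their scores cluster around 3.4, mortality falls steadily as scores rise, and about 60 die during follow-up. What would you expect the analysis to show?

An albumin molecule circulates for weeks, so its concentration reflects sustained inflammation, nutrition and liver synthesis, along with current hydration. A typical monocyte circulates for about a day and can be mobilised within minutes by stress. At a pretreatment draw, neither has encountered chemotherapy or checkpoint blockade, and both tolerate the usual few hours in a collection tube. Provided sampling precedes steroid premedication and infusion fluids, they should still represent the baseline state.

Dehydration from dysphagia could concentrate albumin and make a frail patient look healthier. As a rough calculation, albumin of 4.1 g/dL contributes 3.69 and 450 monocytes/μL subtract 0.32, giving about 3.4, so the units and scores agree. A 5% concentration shift adds roughly 0.2, enough to reclassify borderline patients, but the steady mortality gradient indicates that such noise has not erased the signal. With typical spreads of roughly 0.4 g/dL and 150 cells/μL, albumin moves the score about three times as much as monocytes do.

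The cutoff could also be overinterpreted. A steadily falling spline has no natural threshold, and it crosses a hazard ratio of one at whichever reference was chosen, often the median. Splitting there still separates higher from lower risk, although searching for the best separation would exaggerate the difference. With 60 deaths and similar group sizes, the standard error of the log hazard ratio is roughly 0.26, so an observed ratio of about 1.7 would reach significance.

The likeliest result is an approximately linear, downward spline, a working cutoff near 3.4, and worse survival in the low-score group. Stage adjustment will probably weaken the association somewhat while preserving its direction, with significance depending on the steepness of the gradient. The continuous hazard ratio should accompany the grouped result, which is best read as a graded, largely albumin-driven prognostic association.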